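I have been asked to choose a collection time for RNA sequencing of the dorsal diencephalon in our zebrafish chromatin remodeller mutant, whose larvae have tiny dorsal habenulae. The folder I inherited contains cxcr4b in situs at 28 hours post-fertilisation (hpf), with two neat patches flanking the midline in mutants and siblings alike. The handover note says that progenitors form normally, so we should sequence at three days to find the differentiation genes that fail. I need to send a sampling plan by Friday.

The three-day collection assumes that progenitors form, so I should check what those patches are. At 28 hpf, habenular cxcr4b is normally absent or confined to a few cells on the left. A symmetric pair is mainly pineal projection neurons, which can persist in an embryo that never makes habenular progenitors. For now, I can only record preserved epithalamic expression, probably pineal, with progenitor formation undetermined. If the cells never appear, late sequencing would just list the genes of a missing tissue.

Here is what I need before booking the run.

1. I will repeat cxcr4b at about 36 hpf, when habenular expression is robust. This is the deciding experiment, and a blank mutant counts only if essentially all stage-matched siblings are positive.
2. I will pair the fluorescent in situ with HuC/D and a nuclear stain, take dorsal confocal sections, outline the pineal, and score each flanking habenula separately. HuC/D marks neurons in both structures, so I must go by anatomy.
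3. I will confirm with brn3a at 48 hpf for post-mitotic habenular neurons, leaving out the adjacent tectum.
4. I will check retinal cxcr4b, tectal brn3a and pineal HuC/D. Their persistence would argue against bad staining or a general failure of neurogenesis.
5. If signal is reduced, I will use the nuclei to tell a smaller territory from dimmer cells, then examine pax6a, neurog1 and neurod4 there, since expression elsewhere could mask a local gap.

The timings come from limited observations at 28.5°C, so I will add a later fixation if the mutants lag.

Normal cxcr4b at 36 hpf followed by reduced brn3a would justify studying differentiation. Losing both would move my collection earlier, and I would need more stages and a cell death assay before calling it failed specification. Friday's plan will give both options.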